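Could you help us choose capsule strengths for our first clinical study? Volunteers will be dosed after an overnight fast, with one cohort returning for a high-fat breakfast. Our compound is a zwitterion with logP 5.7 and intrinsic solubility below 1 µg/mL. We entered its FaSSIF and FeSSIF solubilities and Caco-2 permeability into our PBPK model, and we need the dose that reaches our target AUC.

Check the micelle:water coefficients before fixing strengths. Your media contain no fatty acid, and oleic acid can cut a lipophilic zwitterion's fasted solubility by about half. You could underdose fasting volunteers and then see an unexpectedly large rise with breakfast.

1. Make fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with five times those amounts.
2. Make matching versions containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed.
3. Measure fasted solubilities at pH 6.5 and fed solubilities at pH 5, 6.5 and 7, because the fed shift can reverse.
4. Estimate neutral and ionized coefficients from the standard pair, then independently from the supplemented pair, starting with fasted pH 6.5 and fed pH 5. Never pool them, since the model ignores lipid composition.
5. Simulate your doses fasted and fed with each set. Favor the supplemented predictions for now, but choose strengths covering both.

This advice rests on limited evidence, so check it against your first fasted cohort. Agreement in fed volunteers cannot validate the coefficients if permeability limits their absorption.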